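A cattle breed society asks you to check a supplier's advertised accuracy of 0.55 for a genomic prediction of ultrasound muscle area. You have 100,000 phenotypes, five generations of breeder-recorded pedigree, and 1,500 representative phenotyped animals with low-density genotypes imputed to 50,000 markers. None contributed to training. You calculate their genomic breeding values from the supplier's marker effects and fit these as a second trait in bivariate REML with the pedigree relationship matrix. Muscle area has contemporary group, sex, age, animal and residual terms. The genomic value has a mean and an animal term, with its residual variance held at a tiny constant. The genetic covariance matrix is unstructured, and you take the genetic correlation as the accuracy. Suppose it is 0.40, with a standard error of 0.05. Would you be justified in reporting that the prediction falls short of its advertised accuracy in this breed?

The gap of 0.15 is three standard errors, so chance is a poor explanation if the model is right. The animals are representative and independent of training, and the main environmental effects are fitted. A genetic correlation also already allows for noise in the ultrasound measurement, so I have no further correction for heritability to make.

The tiny residual variance is more troubling. It looks like a numerical convenience, but it asserts that the genomic value is inherited exactly as the recorded pedigree predicts. That is reasonable for a sum of marker effects with perfect genotypes and correct parentage. Here the genotypes are imputed and the parents were recorded by breeders. Imputation errors give an animal deviations it did not inherit, and a wrong sire makes it differ from its supposed relatives more than the model expects.

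Where can those discrepancies go? With the residual shut, they must enter the animal term, inflating the genetic variance of the genomic value without a matching rise in its covariance with relatives' muscle area. That variance sits in the denominator of the correlation, so I would expect a downward bias. The covariance can be distorted too, because the two traits have effectively no residual through which to covary. Having 100,000 phenotypes does not remove either problem, and the standard error does not include them.

Variance inflation alone would have to be nearly twofold to turn 0.55 into 0.40, so the shortfall may well be partly real. Imputation losses would also count against the product if it is sold for these low-density genotypes. But a correction only to 0.46 would put the claim within two standard errors, and I cannot exclude a bias of that size.

I would not report a shortfall yet. I would refit with the genomic residual variance and the residual covariance estimated, after checking recorded parentage against the markers wherever possible. If the resulting interval still lay below 0.55, I would tell the society that the prediction falls short with these genotypes.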